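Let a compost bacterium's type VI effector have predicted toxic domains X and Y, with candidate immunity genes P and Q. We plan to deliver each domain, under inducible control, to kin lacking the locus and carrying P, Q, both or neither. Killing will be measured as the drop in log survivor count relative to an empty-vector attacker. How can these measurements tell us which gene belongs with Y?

Protection equals killing without immunity minus killing with it. If Y spares kin, both terms are zero, even for its true partner. An active domain can give this result, as one does in Aeromonas, so zero cannot establish inactivity.

We therefore need susceptible prey. Confirm Y's secretion and express it in another species, periplasmically if it targets the wall. Without toxicity, check expression and leave Y unresolved. With toxicity, remove the attacker's other antibacterial effectors, whose killing would obscure the difference. Remeasure in that species under stronger induction, and assign Y the gene that alone protects.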